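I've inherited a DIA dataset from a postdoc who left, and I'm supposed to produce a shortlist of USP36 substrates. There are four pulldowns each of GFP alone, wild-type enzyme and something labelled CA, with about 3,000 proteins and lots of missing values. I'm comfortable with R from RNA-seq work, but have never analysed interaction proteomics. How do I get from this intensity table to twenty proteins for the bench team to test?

Use limma to find proteins enriched over GFP, then rank them. CA almost certainly means the catalytic Cys-to-Ala mutant, intended to trap substrates, but check the plasmid records.

- Remove contaminants and single-peptide identifications, convert zeros to NA and take log2. Keep proteins seen in at least three replicates of either bait.
- Check PCA, missingness and USP36 levels. Avoid quantile normalisation, since GFP pulldowns should contain less protein.
- Run lmFit and eBayes(trend = TRUE, robust = TRUE), without voom. Test each bait against GFP separately, and keep proteins at least twofold over GFP with either bait at 5% FDR.
- Skip imputation initially. Keep proteins consistently present with bait but absent from GFP as a separate list, ranked by peptide count. These may be your best hits.
- Compare CA with wild type after adjusting for USP36 recovery. Keep wild-type-only binders as candidates, because Cys-to-Ala mutants can lose substrates, probably when free ubiquitin plugs the active site.

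I'd pick about twelve proteins favouring CA and eight strongly enriched with wild type or both, because trapping can miss real substrates and also capture bystanders through their ubiquitin chains. Give wild type more places if known substrates favour it or a blot shows much more free ubiquitin in the CA pulldown. Drop ubiquitin precursors (UBB, UBC, UBA52, RPS27A), downrank CRAPome regulars and take at most two per complex, since nucleolar USP36 will bring down plenty of ribosome machinery.

Ask the bench team to test whether depletion increases each candidate's ubiquitylation and only wild type reverses it, with a reported substrate such as MYC as a positive control.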